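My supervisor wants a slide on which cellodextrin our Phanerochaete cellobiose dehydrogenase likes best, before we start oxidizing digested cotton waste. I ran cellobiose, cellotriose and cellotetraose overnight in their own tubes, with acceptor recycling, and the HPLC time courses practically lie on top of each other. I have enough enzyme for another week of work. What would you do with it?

Put all three sugars in one tube and follow each sugar and its acid before conversion finishes. Matching curves from separate tubes can conceal a preference for longer chains, although the evidence comes from a single enzyme and yours may differ. Use equal molarities, three replicates and the conditions planned for the cotton digest, tripling both enzymes for the tripled sugar. Try sampling at 1, 3 and 7 hours. Provided sugar plus acid stays level for each length, put ln(1 − fA)/ln(1 − fB) on your slide, with f being fractional conversion. Values clearly above one favor A.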